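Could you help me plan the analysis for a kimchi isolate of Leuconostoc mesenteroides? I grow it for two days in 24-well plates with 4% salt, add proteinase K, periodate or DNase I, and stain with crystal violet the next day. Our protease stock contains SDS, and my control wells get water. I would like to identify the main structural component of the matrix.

The usual first move is to look for three decreases and call the largest the main component. Plan for increases too. Both protease and periodate can deepen staining, conceivably because a loosened layer stays put and binds more dye. Your DNase wells could be the only ones that fade. DNA can be structural in lactic acid bacteria at this age, and your salt level is no reason to write the enzyme off. Support for this pattern is narrow, so treat it as a possibility to test.

First, replace the water controls with each reagent's full buffer. SDS can bind crystal violet and could masquerade as a protease effect. Run every mixture without cells as well.

Next, stain some wells at dosing to establish the starting level, and photograph all stained wells before extraction.

Finally, calculate R = (treatment − its cell-free blank)/(buffer control − its cell-free blank), testing two-sided. A drop implicates the target in building or retaining biofilm. No change requires an activity check in spent medium. A rise requires attached cell counts and doesn't show that the target is absent.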